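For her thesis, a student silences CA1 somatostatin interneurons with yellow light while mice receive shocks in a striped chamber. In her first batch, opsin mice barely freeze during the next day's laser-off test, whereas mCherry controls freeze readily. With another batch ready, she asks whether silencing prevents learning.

**Does low freezing establish failed learning?**

No. Retrieval may now require silencing the same cells again.

**What should she add?**

She should test striped and novel chambers in counterbalanced order, without shocks, using two minutes off, three on at training settings, and two off. Labs disagree about whether and where freezing returns, so she must check both.

**What would reveal a memory?**

Freezing would rise reversibly under light in either chamber, exceeding any change in mCherry controls and in opsin mice shocked without light.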